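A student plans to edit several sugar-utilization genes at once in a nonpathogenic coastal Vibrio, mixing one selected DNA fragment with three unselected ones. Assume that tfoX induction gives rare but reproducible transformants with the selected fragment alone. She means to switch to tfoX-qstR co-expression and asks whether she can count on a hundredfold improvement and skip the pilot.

**Can she rely on that improvement?**
No. It is known for one V. vulnificus strain with a single selected marker, and hasn't been established for other weak transformers or multiplex editing.

**Why is co-expression still the first thing to try?**
Her strain transforms, but poorly. QstR must act alongside TfoX and may be limiting in such a host.

**What should her pilot be?**
She should give her fragment mixture to independent tfoX and tfoX-qstR cultures, with no-DNA and strong-transformer controls, calculate transformants per viable cell, and genotype the unselected sites. If edited clones become much more plentiful, she should proceed with co-expression.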